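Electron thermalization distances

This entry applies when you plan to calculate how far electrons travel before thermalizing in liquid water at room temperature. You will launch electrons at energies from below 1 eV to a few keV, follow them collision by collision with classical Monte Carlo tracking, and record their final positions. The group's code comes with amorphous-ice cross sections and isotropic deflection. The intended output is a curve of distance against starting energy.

1. Start with liquid-derived elastic mean free paths and matching angular distributions. This is the main choice, because they fit better than the ice defaults, which overshoot radiolysis distances, especially below 20 eV. Scaling ice to match takes a factor of about twenty and still fits low and high energies poorly.

2. Convert the paths for input. Use σ = 1/(nλ), taking n as 33.4 molecules per nm³. Lacking angular data, pair the liquid momentum-transfer cross section with isotropic deflection. This clearly improves on ice, though less than the full treatment does.

3. Retain the ice inelastic data, which remain workable. Tracks continue below the tabulated energies, where you can let elastic values rise toward zero energy and vibrational values peak near 1 eV. That position comes from fitting photoinjection data.

4. Make transient anion capture switchable. It is only assumed in liquid water, but it shortens distances at 5–15 eV, so an overshoot there cannot identify the faulty input. A workable radiolysis-fitted setting is the gas-phase dissociative attachment cross section divided by 7, plus autodetachment over an assumed 1.0 nm (standard deviation 0.2 nm).

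5. Run both elastic datasets with capture on and off, changing nothing else. Results differ between labs, so you need to see the effect in this code.

6. Check three regimes, since one good match can conceal other misses. Use photoinjection distances below 2.5 eV and approximate continuous-slowing-down ranges above several hundred eV. At 8.0–14.1 eV, compare electron–partner separation, counting locally ejected electrons, with the radiolysis root-mean-square radius of 6.9–8.3 nm (√3 times the Gaussian spur width). Expect only partial agreement with this model-inferred radius.

7. Record what was tuned. A fitted benchmark cannot validate the fit, and tuning favours the elastic dataset used for it. The ranking is not established after refitting for each dataset.

8. Choose from the comparison. When both miss, inspect energy loss, capture and the distance definition. When the defaults fit everywhere, keep them and report the sensitivity. When ice overshoots and liquid improves the fit, adopt liquid data.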